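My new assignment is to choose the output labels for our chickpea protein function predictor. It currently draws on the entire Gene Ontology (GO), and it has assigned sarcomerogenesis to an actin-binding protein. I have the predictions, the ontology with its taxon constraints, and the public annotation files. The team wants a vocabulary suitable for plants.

Cutting off forbidden branches would be quick, but curators have given plant genes terms that descend from, or regulate, supposedly non-plant processes. Those would vanish too. My plan runs from the evidence upward.

1. I will pool experimental terms from all green plants, add terms restricted to plants, and include every ancestor with its source. I expect roughly a quarter of GO.
2. I will judge each constraint violation by its underlying annotations. Genuine plant biology stays, predictions passed off as manual evidence go, and the ancestors get recalculated.
3. I will walk each disallowed prediction up every path to the first allowed term. Sarcomerogenesis should give actomyosin structure organization, among others, preserving a useful hypothesis. The original stays on file.
4. I will account for every experimental annotation lost and every animal term retained, then look for valid omissions such as seed dehydration.

Any label added by hand still needs training examples. Better accuracy is unproven, so I will compare both vocabularies on experimental annotations held out from construction and training.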